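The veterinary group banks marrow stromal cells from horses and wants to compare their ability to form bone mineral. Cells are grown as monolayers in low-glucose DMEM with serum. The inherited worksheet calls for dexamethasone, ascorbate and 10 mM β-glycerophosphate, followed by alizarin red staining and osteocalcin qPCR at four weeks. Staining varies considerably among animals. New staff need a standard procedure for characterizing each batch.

1. **Take β-glycerophosphate out of the recipe.** Its breakdown depends largely on alkaline phosphatase, so each batch sets its own phosphate dose. That dose also grows with culture age and drops at medium changes. Because phosphate alters osteoblast genes, animals end up being compared under different conditions.
2. **Make a direct supply.** Combine 0.3 M dibasic and monobasic sodium phosphate, about four parts to one, to reach pH 7.4. Filter-sterilize it.
3. **Start at 3 mM added phosphate.** Dilute the stock 1:100 in low-glucose DMEM with 10% serum, giving about 4 mM in total. Include 100 nM dexamethasone, 50 µM ascorbate-2-phosphate and 20 mM HEPES as workable starting amounts.
4. **Titrate for horse cells.** The recipe rests on limited human evidence, and reports from other laboratories are mixed. Try 2, 3 and 4 mM additions. Precipitation becomes possible when total calcium times total phosphate exceeds about 5.5 mM². Matrix inhibitors tolerate some excess, such as this recipe's 8 mM², but avoid values near 20.
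5. **Induce confluent layers on gelatin-coated plastic.** Make medium weekly and feed twice weekly for 28 days. Test spent medium to confirm steady exposure.
6. **Run induced RNA controls with no added phosphate.** These separate the phosphate response from the rest of induction.
7. **Extract the deposits.** Wash and fix using Tris-buffered saline to avoid introducing phosphate. Scrape into 1 M HCl, incubate for 48 hours at 37 °C, and spin down.
8. **Assay both ions.** Use o-cresolphthalein complexone for calcium and malachite green for phosphate. Record both amounts and the molar calcium-to-phosphate ratio. A result far under bone's 1.63 points to precipitation that staining and infrared spectra can overlook.
9. **Adopt a dose giving clear deposition with a ratio near bone's.** Heavier deposits may be poorer mineral. Use X-ray diffraction before naming the phase, because the extract includes protein-bound ions.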